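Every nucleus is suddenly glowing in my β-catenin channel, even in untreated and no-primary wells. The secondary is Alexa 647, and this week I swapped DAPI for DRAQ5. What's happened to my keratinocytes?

Your keratinocytes are almost certainly fine. DRAQ5 is a far-red DNA dye that overlaps heavily with Alexa 647, so you're seeing your counterstain in the β-catenin channel. That explains the no-primary wells, and a well with DRAQ5 alone would confirm it.

Go back to DAPI or Hoechst at about 1 µg/mL. If you need DRAQ5 because you lack a UV or 405 nm source, switch the secondary to Alexa 488 and acquire the channels sequentially.

Don't quantify nuclear β-catenin from these images, since the overlap is too large to subtract reliably. DRAQ5 won't wash out dependably either, so stain spare wells if you have them. For precious samples, try restaining with primary and an Alexa 488 secondary, checking that untreated cells show the expected junctional pattern.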